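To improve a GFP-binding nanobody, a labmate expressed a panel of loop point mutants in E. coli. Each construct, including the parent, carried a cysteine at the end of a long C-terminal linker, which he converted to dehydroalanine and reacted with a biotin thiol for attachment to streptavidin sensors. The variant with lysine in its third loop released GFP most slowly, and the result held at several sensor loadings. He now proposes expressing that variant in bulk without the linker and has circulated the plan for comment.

His proposal is sound, and he can scale up in the ordinary way.

Dehydroalanine chemistry complicates a move to plain expression when the chemically installed residue is itself the source of the improvement. Thiol addition leaves that position as a mixture of D and L epimers and might disturb the surrounding loop. In that circumstance, the closest encoded amino acid cannot be assumed to work, and production should stay chemical until a side-by-side test supports switching.

Here the chemistry took place at the far end of a linker, solely to anchor the protein, and the parent received the same attachment. The feature that distinguishes the winner is a loop lysine that was put there by translation. Bulk expression will reproduce exactly that residue in exactly that configuration, so no chemical mimic is being exchanged for a natural counterpart.

He should clone the variant without the linker, purify it and confirm identity and GFP binding as he would for any new lot. He has no need to add treated controls or reserve money for modifying the bulk material.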